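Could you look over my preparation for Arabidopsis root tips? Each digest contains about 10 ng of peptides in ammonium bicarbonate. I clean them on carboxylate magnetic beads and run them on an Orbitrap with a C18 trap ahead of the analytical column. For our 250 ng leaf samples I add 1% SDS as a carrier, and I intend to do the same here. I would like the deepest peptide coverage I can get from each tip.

Replace the SDS with polyethylene glycol (PEG). Your leaf samples could tolerate even 5% SDS, but at 10 ng, expect 1% to broaden peaks and erase roughly three quarters of your identifications. PEG can instead lift coverage above that of uncleaned digest.

Blend PEG 200, 400, 600, 3000, 4000 and 8000 equally into a 2% aqueous stock. Pipette 0.75 µL into 14.25 µL of digest, then perform your usual bead clean-up. That gives 0.1%. The best dose is unsettled, so also try 0.01% on spare material and keep it if it performs equally well.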